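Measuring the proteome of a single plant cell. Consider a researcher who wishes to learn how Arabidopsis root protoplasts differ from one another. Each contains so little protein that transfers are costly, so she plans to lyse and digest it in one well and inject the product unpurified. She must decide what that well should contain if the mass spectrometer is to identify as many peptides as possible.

Add dithiothreitol (DTT) to the protease mix at 250 µM, leaving alkylation out. Acidify the completed digest, keep it chilled until injection, and search for cysteine in its unmodified form. Omitting reduction saves no handling, and in hand-digested single HeLa cells it forfeits the cysteine peptides. There, DTT makes them detectable and increases precursors overall by some 20%. Findings vary between laboratories and may not carry over to protoplasts, so count identifications in parallel wells with and without the reagent. Build the protoplast protocol around the DTT-containing mix.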